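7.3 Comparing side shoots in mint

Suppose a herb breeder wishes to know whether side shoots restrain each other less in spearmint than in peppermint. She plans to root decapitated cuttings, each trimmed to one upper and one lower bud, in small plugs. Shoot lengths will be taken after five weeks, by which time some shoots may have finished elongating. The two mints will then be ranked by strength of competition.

A final length adds up all of a shoot's growth, whenever it occurred. The customary index, longer shoot divided by the total of both, is therefore blind to sequence. In two-bud explants of Arabidopsis SIP1pin1smxl678, one bud often dominates and then stops, and the second grows afterward, dragging the index toward its minimum of 0.5. This is not established for mint, but the same pattern would make a mint with strong early dominance look evenhanded.

Measure both shoots daily for the five weeks. Draw each cutting's upper length against its lower length, linking the points in date order. Look for lines that follow an axis and then swing toward the diagonal. If there are none, rank by the final index. Otherwise, show the lines with the index and do not equate low values with weak competition.

*Can I trust these graphs to settle the matter, and what if they don't?*

They reliably show order, but neither correct the index nor prove inhibition. If shoots take turns, first try cutting off the leader early on some cuttings, sparing its leaf. Take an earlier start by the other bud, relative to intact cuttings, as support for inhibition. If timing is unchanged, favor slow activation and leave that delay out of your competition ranking.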